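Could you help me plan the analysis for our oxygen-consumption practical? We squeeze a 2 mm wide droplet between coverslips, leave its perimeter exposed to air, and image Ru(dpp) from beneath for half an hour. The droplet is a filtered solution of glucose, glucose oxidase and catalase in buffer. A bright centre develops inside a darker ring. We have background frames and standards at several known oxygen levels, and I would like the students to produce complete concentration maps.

The standard approach is to convert intensity at every pixel, and its weakness is that anything else dimming the dye is counted as oxygen. That matters in dense droplets of swimming bacteria, where anoxic cells settle into a scattering layer above the objective and the core must be masked. Your oxygen is consumed by dissolved enzymes in a filtered solution. There are no cells to settle, so go ahead and convert the entire droplet.

Have the students subtract background from all images, then divide each by the air-saturated image to obtain F. The oxygen-free standard, treated identically, gives F₀.

They should plot F₀/F against oxygen for the standards. If the plot is straight, the fraction of air saturation is (F₀/F − 1)/(F₀ − 1). If it bends, they should read concentrations from a fitted empirical curve.

They can then map every frame and average by distance from the perimeter, allowing the edge to sit below saturation. The bright centre can be read as a measurement of low oxygen.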